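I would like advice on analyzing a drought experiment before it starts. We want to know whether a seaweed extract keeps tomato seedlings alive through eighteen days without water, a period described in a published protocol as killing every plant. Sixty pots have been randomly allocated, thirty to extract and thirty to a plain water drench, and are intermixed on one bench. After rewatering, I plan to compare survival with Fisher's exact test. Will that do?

Yes, that analysis fits. A published claim of complete mortality causes trouble when it stands in for a proper control group, because plants that would have lived anyway get credited to the treatment. You have thirty randomized controls sharing the same drought, so you will measure untreated survival directly, whether or not the protocol's claim holds. Your groups are also large enough to give a good chance of distinguishing 90% survival from 50%. Run the test as planned, and report both counts and the difference in survival with its confidence interval.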